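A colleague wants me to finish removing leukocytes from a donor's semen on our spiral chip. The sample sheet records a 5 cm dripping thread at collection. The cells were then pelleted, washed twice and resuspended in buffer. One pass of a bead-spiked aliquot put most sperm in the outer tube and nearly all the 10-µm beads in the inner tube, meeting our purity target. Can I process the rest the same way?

That long thread makes me pause. Unwashed viscous semen can send leukocyte-sized beads into the sperm outlet despite heavy dilution, possibly because of lingering gel, and it then needs a pass or two of conditioning before purification begins. But these cells were washed and are now in buffer, so the seminal fluid responsible has been removed. The beads also went where they belong. I'll run the remainder once at our usual flow rate, keep the outer fraction and do the routine sperm and leukocyte counts. Conditioning passes would only cost me sperm.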